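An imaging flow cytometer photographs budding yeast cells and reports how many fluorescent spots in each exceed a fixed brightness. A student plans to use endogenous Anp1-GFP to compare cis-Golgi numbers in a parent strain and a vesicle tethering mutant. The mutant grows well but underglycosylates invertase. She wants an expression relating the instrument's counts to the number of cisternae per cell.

Suppose N resolvable cisternae share a fraction f of M marker molecules, each of brightness b. Mean spot brightness is then bfM/N, and

expected count = N × P(spot exceeds threshold).

Anp1 depends on retrograde transport, so faulty recycling can lower f or M, reducing counts while N stays constant. Tagging may also weaken already impaired mannosylation enough to prevent strain construction, despite healthy growth.

Count ratios therefore reflect N only when detection probabilities match. Choose a cis marker outside the impaired pathway, preferably one this mutant already tolerates. Evidence comes from one deletion, so check total fluorescence (bM) and punctate fluorescence (bfM) in both strains.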